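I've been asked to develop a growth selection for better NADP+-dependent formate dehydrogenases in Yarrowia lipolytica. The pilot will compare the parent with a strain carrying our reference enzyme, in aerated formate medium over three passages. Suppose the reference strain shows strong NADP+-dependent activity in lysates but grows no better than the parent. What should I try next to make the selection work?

Poor expression would be everyone's first guess, but strong lysate activity would dispose of that. What bothers me is using fitness as a proxy for activity. That only works while the activity brings no matching penalty. If help and harm rise together, growth stays flat however good the catalyst is.

Is there a penalty available here? Formate inhibits complex IV, so these cells are already prone to making reactive oxygen species (ROS). An over-reduced NADPH pool might spill further electrons onto oxygen, though that mechanism is only inferred. I could end up abandoning a workable selection, or running one that gives the best variants no advantage. A stronger promoter might just deepen the problem.

So the possibility to test is that the enzyme raises ROS enough to erase its own growth benefit. Reports on NADPH and ROS conflict, and I can't assume that our lineage behaves this way.

I'll repeat the pilot with three clones per strain, each given 10 mg/L butylated hydroxytoluene or acetone alone, and measure ROS alongside biomass. I need the scavenger to widen the engineered-to-parent ratio, with the reference strain actually finishing ahead. If it does, I'll confirm by a different route, inducing antioxidant defences with 10 µM menadione for six hours in preculture. Should both agree, I'll try cytosolic superoxide dismutase in the selection host, and recheck growth and ROS with and without the reference enzyme before introducing variants.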